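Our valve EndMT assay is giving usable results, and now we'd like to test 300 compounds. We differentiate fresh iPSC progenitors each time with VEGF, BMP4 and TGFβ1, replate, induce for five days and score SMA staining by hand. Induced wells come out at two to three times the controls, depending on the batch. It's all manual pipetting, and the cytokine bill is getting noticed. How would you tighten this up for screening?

The biggest gain will come from screening one large frozen batch of cells, which removes much of your variation and the repeated differentiation costs. After that, I'd automate the scoring.

1. Before banking, try specifying without BMP4 and TGFβ1. Both add cost and promote EndMT, so initially clean controls can drift and narrow your window. For monolayer progenitors made with Wnt3a/BMP4 then FGF2/BMP4, use 100 ng/mL VEGF alone in E6 for six days, continuing it in uninduced wells. Yield and drift vary between labs and protocols, so compare both recipes for CD31 yield, induction window, and endpoint VE-cadherin and SMA in controls.

2. Bank enough for the screen and retests, around 30 million cells. Purify with CD144 or CD31 beads, freeze at early passage and check that a thawed vial still induces well and stays endothelial uninduced.

3. Titrate the induction. If you use TGFβ1, try 0.3 ng/mL up to your current dose at three and five days, and choose about 80% of the maximal response, which saves cytokine and keeps inhibitors detectable. Buy one lot and freeze single-use aliquots with carrier protein.

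4. Use the inner 60 wells of 96-well imaging plates, with PBS around the edge. Allow four wells each for uninduced, induced vehicle and induced plus 10 µM SB431542 controls. That leaves 48 compounds per plate, or seven plates per replicate, which is manageable with an electronic multichannel. I'd only move to 384 wells with a dispenser.

5. Stain for SMA, VE-cadherin and nuclei, image at fixed settings and analyse in CellProfiler. The percentage of SMA-positive cells or a fibre texture score may separate better than mean intensity. Nuclear counts will flag toxic compounds posing as inhibitors.

6. Run control plates on two separate days before committing compounds. A twofold window needs CVs of roughly 5% to reach a Z′ of 0.5, while threefold tolerates about 8%. Around 0.3 to 0.4 is workable with duplicates. Below that, try SM22α or calponin, or drop VEGF from the induced wells only.

7. Screen at one concentration, usually 5 to 10 µM, with DMSO matched at 0.1%. Add compounds an hour before induction, run twice on different days with different layouts, and normalise within each plate.

Retest the best 15 to 20 as eight-point dose responses, then confirm on an independent differentiation, ideally from a second line. A nuclear SMAD2/3 stain an hour after induction will show which hits simply block TGFβ signalling.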